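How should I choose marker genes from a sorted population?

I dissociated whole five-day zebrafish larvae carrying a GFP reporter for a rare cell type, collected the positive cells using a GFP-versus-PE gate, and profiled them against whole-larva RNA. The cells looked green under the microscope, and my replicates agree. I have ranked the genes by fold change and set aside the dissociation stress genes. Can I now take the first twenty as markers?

Best answer: First look up which organs make those twenty. Digestive cells can enter your gate through autofluorescence or weak reporter activity. Either kind can look green and turn up in every replicate.

For a gene exclusive to one cell type, enrichment is roughly (s·x + b)/(r·x + b), where s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is background. Hugely abundant transcripts, such as pancreatic enzymes, approach s/r, while modest true markers are squeezed towards one.

Treat any block of one organ's products as suspect, along with genes that track it across replicates. Then find your established, tissue-restricted markers and let their positions set your search depth, even if that means a hundred or more places down. Test candidates across that range by in situ hybridization in intact larvae, since qPCR on the sorted RNA would repeat any contamination.

Not every sort is affected. To check yours, run GFP-negative siblings through the same gate and image the transgenic viscera for faint GFP.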